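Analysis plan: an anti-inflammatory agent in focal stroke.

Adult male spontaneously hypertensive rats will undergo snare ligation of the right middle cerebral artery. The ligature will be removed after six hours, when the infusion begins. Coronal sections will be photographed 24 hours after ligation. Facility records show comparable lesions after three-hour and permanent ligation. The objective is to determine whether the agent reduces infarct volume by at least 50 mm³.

The primary contrast will be agent versus vehicle, both reopened at six hours. Permanent ligation cannot substitute for this control, because late reperfusion may enlarge infarcts even after earlier time points have leveled off. We provisionally expect vehicle volumes around 1.5 times the permanent value, so an effective agent could still leave lesions larger than permanent ones.

Because findings differ across laboratories, a pilot will check this expectation, and the main experiment will retain a permanent arm.

With a starting SD of 45 mm³, n = 16 × (45/50)² + 1, or 14 per arm before exclusions, gives about 80 percent power at a two-sided 5 percent level. Pilot data will update the SD.

Reflow will be confirmed visually, and anesthesia and feeding will be matched. Volume will equal the sum of (contralateral area − surviving ipsilateral area) × section thickness. If vehicle exceeds permanent, we will examine swelling and shams before suspecting surgical error. If they match, we will recheck reopening. Conclusions will not extend to long-term tissue loss.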